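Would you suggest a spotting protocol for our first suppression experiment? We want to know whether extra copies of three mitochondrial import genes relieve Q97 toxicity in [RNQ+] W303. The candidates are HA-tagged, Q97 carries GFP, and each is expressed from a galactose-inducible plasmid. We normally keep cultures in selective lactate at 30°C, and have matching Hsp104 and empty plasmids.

Your design gives the cure and the disease the same starting signal, and in that circumstance a slow cure is easily overlooked. Q97 needs only about six hours to aggregate in nearly every expressing cell. Plating straight from lactate can therefore reduce a true suppressor, Hsp104 included, to a few colonies that you would probably write off.

An overnight galactose preculture brings out uniform rescue without relieving the empty-vector control. The likely explanation is gradual depletion of Rnq1 seeds.

Make fresh transformants from one stock and divide each lactate culture, giving one half a night in selective 2% galactose. Match densities, then spot tenfold dilutions of both halves on selective galactose and glucose. Judge candidates chiefly against the preinduced vector, whose glucose spots may be weaker because Q97 kills during preculture. For the uninduced halves, tally individual colonies on galactose. Those that keep appearing with a candidate, but not with vector, count in its favour.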